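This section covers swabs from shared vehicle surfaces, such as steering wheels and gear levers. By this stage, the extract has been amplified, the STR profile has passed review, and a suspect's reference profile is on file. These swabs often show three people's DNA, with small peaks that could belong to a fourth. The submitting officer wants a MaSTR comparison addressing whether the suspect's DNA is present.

1. **Report the Overall likelihood ratio (LR), despite its "sub-sub-source" label.** For N unrelated unknown contributors, it multiplies locus LRs within each contributor position, then averages the N products. This addresses whether the suspect contributed at all. Confirm the definitions in your version.
2. **Keep the Simple ("sub-source") LR out of conclusions.** It ignores position and can run orders of magnitude higher. With one contributor too many, expect it to exceed 1 for non-contributors, whose Overall LRs generally stay below or near 1.
3. **Run every plausible count and disclose changed conclusions.** Undercounting can exclude real minor donors.
4. **Check known mixtures at the true count and one either side.** Record both LRs for donors and many simulated non-contributors. At most about 1/x of non-contributors should reach x. Local checks matter because the evidence is limited to version 1.11 in one laboratory and omits relatives.
5. **Repeat runs and reamplify trace extracts where possible.** Runs should agree within about tenfold, but dropout can shift results far more between amplifications.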